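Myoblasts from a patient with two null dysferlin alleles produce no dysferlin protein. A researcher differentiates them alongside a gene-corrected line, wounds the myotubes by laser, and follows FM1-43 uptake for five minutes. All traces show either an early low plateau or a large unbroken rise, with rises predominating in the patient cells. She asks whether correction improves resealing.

A brief dye trace reveals the outcome of repair only when its shape clearly matches a sealed or an open wound.

Question 1: When does that condition break down?

Answer: Partial knockdown can make roughly half the traces uninterpretable, probably through uneven residual protein. One then locates each myotube on a grid and scores whether it remains an hour after injury. Annexin knockdown can also block fusion, which is avoided by introducing the shRNA once differentiation is under way.

Question 2: Does this experiment need that extra scoring?

Answer: It does not. The patient cells have no dysferlin left to vary, and every trace is readable. She should divide continuing rises by total wounded cells for each line and compare across independent experiments. A lower fraction after correction indicates better resealing.

Question 3: What should she verify?

Answer: Evidence from different labs on when traces become unreliable is mixed, so no rule fits every line. She should check her classifications against corrected cells injured with and without calcium.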